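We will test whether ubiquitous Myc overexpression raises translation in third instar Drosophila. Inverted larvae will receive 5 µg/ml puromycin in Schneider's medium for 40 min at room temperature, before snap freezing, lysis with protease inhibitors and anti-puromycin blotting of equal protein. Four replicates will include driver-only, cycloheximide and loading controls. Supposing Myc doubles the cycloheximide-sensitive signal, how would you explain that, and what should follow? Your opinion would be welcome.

Let's follow the label and ask what else each step does. Puromycin joins nascent chains and releases them, creating truncated peptides that the proteasome can destroy. Protease inhibitors at lysis cannot recover what was lost during the 40 minutes, so we measure production minus some decay. However, equal fractional losses cancel between genotypes. To create a doubling from degradation alone, controls would have to lose at least half their labelled material while Myc sharply reduced that loss. Some decay is likely, but we have little reason to expect such strong protection.

Puromycin also inhibits translation, but 5 µg/ml, roughly 10 µM, is a modest labelling dose shared by both groups. Inversion and incubation remove the tissues from their normal hormonal environment, although Schneider's supplies amino acids and the exposure is brief. Inversion also gives the label direct access to tissues. Myc would have to change access or ex vivo survival substantially to explain a twofold effect, which seems unlikely. Freezing stops labelling, and cycloheximide shows that the signal requires elongating ribosomes.

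Finally, equal protein loading sets our denominator. Myc enlarges cells and increases their protein content, so this normalisation would tend to understate the increase per cell. It would not create a doubling merely because the cells were bigger.

We would therefore read the result as roughly twice the translational activity per unit protein. The likeliest explanation is that Myc stimulates rRNA synthesis and the expression of ribosomal proteins and translation factors, putting more ribosomes to work. Next we should measure pre-rRNA, mature rRNA per unit protein and nucleolar size, expecting increases. Polysome profiles would help distinguish more ribosomes from greater engagement of existing ones, and partially reducing RNA polymerase I activity should blunt Myc's effect if ribosome production drives it.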